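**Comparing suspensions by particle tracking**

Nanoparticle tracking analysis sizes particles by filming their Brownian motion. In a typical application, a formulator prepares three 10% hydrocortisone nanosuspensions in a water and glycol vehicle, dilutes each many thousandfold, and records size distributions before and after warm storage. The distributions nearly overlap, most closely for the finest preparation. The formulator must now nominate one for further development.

A tracking instrument sees only a minute, highly diluted portion of a suspension. Rare micron-sized needles may settle, miss the viewing volume or fall outside the working range. Overlapping distributions therefore cannot exclude crystal growth, and neither can good zeta potential or redispersibility. The finest preparation deserves particular attention, because small particles are more soluble and feed larger crystals, especially in warmth.

Optical microscopy must precede the nomination. Inspect fresh, redispersed, undiluted material at 200× and 500×, covering a fixed number of fields without letting the slide dry. Set aside batches with needles longer than 2 µm as initial failures. Keep the remainder sealed for ten days at room temperature and 40 °C, then inspect them again. Needles disqualify a batch regardless of its tracking result.

Select among needle-free batches and confirm with independent preparations in the final vehicle. If none passes, try milder milling and more steric polymer. Ripening rates differ greatly between drugs, so the vulnerable size range must be found for each system, and a pass does not establish shelf life.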